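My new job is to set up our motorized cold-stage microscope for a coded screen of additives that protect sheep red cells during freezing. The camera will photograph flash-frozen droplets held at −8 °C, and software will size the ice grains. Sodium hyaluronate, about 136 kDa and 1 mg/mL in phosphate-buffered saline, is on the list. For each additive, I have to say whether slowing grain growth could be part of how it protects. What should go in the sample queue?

The natural first queue is each additive against plain buffer. That would wrongly eliminate hyaluronate. It looks inactive alone, as do sheep red cells, yet with 8% cells it gives grains roughly 40% smaller. No camera can recover an effect that is missing from the sample.

So I'll queue buffer, additive, cells, and additive plus cells, at our working dose and density, comparing the last two directly. Negatives will count only if a known inhibitor works with and without cells. Anything that reduces grain size in either pair stays on my list.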